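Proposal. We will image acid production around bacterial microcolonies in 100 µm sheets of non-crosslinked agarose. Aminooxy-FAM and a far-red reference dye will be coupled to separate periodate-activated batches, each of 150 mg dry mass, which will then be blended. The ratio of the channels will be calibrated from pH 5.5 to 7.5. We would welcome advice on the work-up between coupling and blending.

Review. The ratio presumes that two labels both stay where they are put, yet each is applied inside a material that can shelter its unreacted form. Such leftovers may outlast washing and then escape during the experiment, each at its own rate. Agarose does retain water-soluble dyes, probably within its hydrogen-bonded structure, and even sheets this thin take days to wash. If loose reference dye drains away faster than loose FAM, the green-to-red ratio will rise and you will underestimate acidification.

Please specify a solvent purification, since days or weeks in water can leave much of the dye unbound. Dissolve each rinsed batch fully in 20 mL DMSO, allowing about 90 minutes. Precipitate with acetone, filter, rinse and soak overnight in 200 mL acetone, then rinse and dry. Keep both the dissolution and the soak, as their separate contributions are unknown. Together they leave no detectable mobile dye.

Make your acceptance test fluorescence recovery after photobleaching in the recast gel, in both channels. However clean the filtrates look, any recovery means repeating the purification.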